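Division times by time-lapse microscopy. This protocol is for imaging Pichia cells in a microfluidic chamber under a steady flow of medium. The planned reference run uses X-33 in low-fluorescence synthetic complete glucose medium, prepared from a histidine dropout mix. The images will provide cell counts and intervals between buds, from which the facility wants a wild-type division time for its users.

1. Prepare the feed with histidine as well as without it. X-33 grows more slowly in synthetic complete medium lacking histidine, so the presence of budding cells does not show that they are dividing at full speed.

2. Load X-33 and its ancestor Y-11430 in separate chambers for each feed, and repeat with independent cultures. This checks the effect under your own flow conditions.

3. Image from loading onward. Record the initial delay separately, because the contributions of lag and exponential rate are unsettled.

4. Fit ln(cell count) against time during exponential growth, before cells crowd or wash out. Dividing ln(2) by the slope gives the doubling time.

5. Compare feeds. A benefit to X-33 alone marks its own histidine limitation, whereas an equal benefit to both suggests general nutrition. Try more histidine too, since the required dose is unknown.

6. Issue the Y-11430 value as the lineage's wild-type reference, because even supplemented X-33 carries over 70 mutations. Keep histidine in X-33 runs unless it shows no benefit, and record strain and feed with each movie.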